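Anyone stimulating a mouse's brain cells with light while moving its whiskers might expect the brain's inhibition to dampen every cell's combined response. Actually, cells well tuned to that touch show almost no shortfall, while others show a clear one. Nobody knows why. The wider point is statistical: one figure for unlike groups makes a selective effect look modest and universal.

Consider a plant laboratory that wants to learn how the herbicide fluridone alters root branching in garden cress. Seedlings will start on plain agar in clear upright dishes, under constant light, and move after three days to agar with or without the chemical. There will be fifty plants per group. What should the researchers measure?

Each root, like that patch of brain, holds two populations: cells laid down before the move and cells produced after it. The resemblance is in the bookkeeping rather than the biology, and the risk here is greater, because opposite responses could cancel entirely. The herbicide might appear to leave branching alone.

In the related plant Arabidopsis, fluridone causes extra branches on the older stretch, apparently through a pulse of the hormone auxin, and fewer on the newer stretch. Branches aren't merely packed onto a shorter root. Whether cress follows suit needs testing, and neither totals nor new growth alone will tell. The researchers should ink each tip's position at transfer and take daily photographs. At about three to four days, they should count branches and measure lengths above and below the ink, comparing each stretch with its untreated equivalent.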